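On a quick reading, I'd have said that dendritic cells sorted from FLT3L marrow cultures take up antigen avidly. But the usual surface markers also select precursors, which do much of the uptake. The general lesson I take is that a selection rule can lend one population the talents of another.

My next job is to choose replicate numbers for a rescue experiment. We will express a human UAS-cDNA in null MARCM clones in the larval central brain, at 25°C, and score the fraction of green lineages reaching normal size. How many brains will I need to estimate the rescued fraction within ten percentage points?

I too would be selecting by one rule and crediting everything selected. GFP is my sorting gate, and any green nonmutant lineages are my precursors. They would look rescued, and more brains would only tighten an inflated estimate.

Central brain neuroblasts can heritably switch off intact tub-GAL80, so some green lineages will be heterozygous. They will express the cDNA too, so staining for the human protein won't help. I'll put a GAL4-independent marker distal to the FRT on the GAL80 arm, and accept only clones that lose it. A pilot will include unshocked siblings to measure background, and I'll set replicate numbers from the yield and brain-to-brain variation of verified clones.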